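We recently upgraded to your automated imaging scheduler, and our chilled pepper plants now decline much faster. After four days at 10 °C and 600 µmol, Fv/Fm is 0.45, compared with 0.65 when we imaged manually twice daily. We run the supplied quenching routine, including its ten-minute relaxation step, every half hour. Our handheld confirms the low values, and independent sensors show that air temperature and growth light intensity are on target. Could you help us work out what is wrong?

The likeliest cause is the measurement schedule itself. You have gone from 2 to 48 runs a day, each with repeated saturating pulses. These add little light, but in cold, bright conditions, measuring more often than hourly can inhibit plants, possibly because damage outpaces slow PSII repair. The relaxation steps also replace a third of the light period with darkness, each followed by an abrupt return to bright light. Your handheld shows that the decline is real, and spot checks of growth light would miss these events.

Return to the full quenching routine once or twice daily. For finer resolution, take a single ΦPSII pulse every hour or two under growth light, plus one Fv/Fm before dawn. Shorten daytime relaxation steps to about two minutes, since most fast quenching relaxes by then and longer darkness can add stress. Disable other night runs, which interrupt recovery, and use the weakest pulse that still saturates.

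The safe interval for pepper is uncertain. To check it and confirm the cause, chill fresh plants for four days, with about six each on the current schedule, the reduced schedule and endpoint measurement only. Shield them from one another's flashes, then compare them with the handheld after the same 30 minutes of darkness. I would expect the last two groups to finish near 0.65. If the reduced schedule falls behind the endpoint group, lengthen the interval further.

If all three decline as fast as now, check leaf temperature, watering and the scheduler log for an altered photoperiod or actinic light left on between runs. Send us that log and the protocol file if it remains unexplained. Restart the experiment with new plants, since the current ones are no longer comparable with your earlier batches.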